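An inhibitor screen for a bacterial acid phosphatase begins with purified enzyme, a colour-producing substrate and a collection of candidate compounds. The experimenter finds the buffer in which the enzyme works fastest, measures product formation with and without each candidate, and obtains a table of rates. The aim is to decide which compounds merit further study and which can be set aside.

Each rate reflects binding and turnover, both of which can vary with pH. The blank-corrected ratio R = v(compound)/v(vehicle) therefore describes only the pH at which it was measured. It can exceed one at the acidic optimum yet fall below one at pH 8, so screening only at the optimum can lose real inhibitors. Measure R for every candidate at both, using a separate vehicle control for each and longer incubations where needed. Keep compounds that reproducibly inhibit at either. How often effects reverse is unknown, so check before rejecting anything.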